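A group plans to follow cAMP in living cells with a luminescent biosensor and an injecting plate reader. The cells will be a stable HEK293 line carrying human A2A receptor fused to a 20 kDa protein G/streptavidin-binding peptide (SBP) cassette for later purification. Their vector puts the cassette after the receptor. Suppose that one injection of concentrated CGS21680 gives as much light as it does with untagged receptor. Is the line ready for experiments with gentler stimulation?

Start from a simple model of the response above baseline:

Response / maximum = A / (A + EC50).

Here A is the agonist concentration, and EC50 is the concentration giving half the maximum. Imagine two receptors with EC50 values of K and 25K. At A = 1,000K, the formula gives almost 100% and about 98%. At A = K, it gives 50% and about 4%. A concentrated injection therefore conceals a difference that dominates under gentle stimulation, whichever instrument reads it.

A gap of this size is real for A2A in stable HEK293 lines. With the cassette at the C-terminus, half-maximal cAMP takes roughly 20 to 30 times more CGS21680 than with it at the N-terminus, despite a comparable maximum and tight antagonist binding.

It follows that judging a fusion requires full concentration series for tagged and untagged receptor. Because receptor number also moves EC50, their surface expression must be similar. For A2A, the better placement is already known, so rebuild the line with two protein G domains, a TEV site and SBP ahead of the full-length receptor.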